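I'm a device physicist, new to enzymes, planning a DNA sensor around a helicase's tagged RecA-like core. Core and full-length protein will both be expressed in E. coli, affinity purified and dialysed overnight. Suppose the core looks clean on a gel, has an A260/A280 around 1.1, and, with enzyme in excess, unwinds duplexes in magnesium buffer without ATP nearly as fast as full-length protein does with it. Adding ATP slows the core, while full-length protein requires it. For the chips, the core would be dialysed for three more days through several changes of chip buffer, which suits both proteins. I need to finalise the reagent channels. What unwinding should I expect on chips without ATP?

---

Your chips need the core to separate strands with no fuel present, whereas the bench assay only shows that it does so with no fuel added. The absorbance ratio makes that distinction matter. Pure protein gives about 0.6, so 1.1 suggests a passenger that a protein gel would miss. It could be a few percent nucleic acid by mass, but for a small protein it also fits roughly one adenine nucleotide per molecule.

A RecA-like core contains the ATP binding site, and truncation could slow release enough for ATP from E. coli to survive overnight dialysis. With enzyme in excess, each molecule need act only once, so that small reserve could produce a convincing signal. The full-length control cannot exclude this, because it may simply empty its site faster.

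Could the core really melt duplexes just by binding single strands? That is possible with excess protein, and such activity should survive dialysis, but it leaves the absorbance unexplained, and nearly matching the powered enzyme would be a coincidence. A contaminating nuclease could mimic unwinding in a fluorescence assay, though intact product strands on a gel would rule that out. Inhibition by ATP seems to favour fuel independence, but ATP also binds free magnesium and can alter DNA affinity, so it settles little. Since the buffer suits both proteins, denaturation is a smaller concern than three days of buffer changes stripping away the passenger.

My expectation is therefore weak or absent unwinding on ATP-free chips, with any remaining activity quickly spent. I consider that more likely than not, although the ratio alone cannot identify the cargo. Keep an ATP and magnesium channel in the design, which also lets you fall back on full-length protein. Before fabrication, put one aliquot through the full dialysis, then remeasure its ratio and its unwinding with and without ATP.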